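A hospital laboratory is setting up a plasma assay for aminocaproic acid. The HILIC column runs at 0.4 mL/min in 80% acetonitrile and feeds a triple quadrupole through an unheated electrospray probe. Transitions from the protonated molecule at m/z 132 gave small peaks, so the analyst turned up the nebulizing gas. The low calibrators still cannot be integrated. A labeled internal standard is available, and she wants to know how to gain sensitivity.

**1. An unheated probe is spraying a small amine in mostly acetonitrile. Why does that matter?**

Much of the analyte may appear as [M+ACN+H]⁺, the acetonitrile adduct at m/z 173, which her transitions miss. Extra nebulizing gas and fast LC flow can push nearly everything into that ion, erasing m/z 132 even as total signal grows.

**2. How can she find out whether this is happening?**

She should inject a standard through the column in full scan, recording absolute intensities at 132 and 173 while varying both flows. Flow injection can exaggerate the protonated share. She should also increase drying gas and desolvation line temperature, although these may fail to break up the adduct.

**3. What should she measure if 173 still dominates?**

She should fragment 173 to a piece of the analyte's skeleton, which is more selective than solvent loss. With source settings fixed, she calibrates on area ratios to the labeled standard's adduct. The quantification limit may improve severalfold. Evidence across analytes is thin, so she should compare both precursors in plasma and require accuracy within ±20% and CV at most 20% at her lowest calibrator.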